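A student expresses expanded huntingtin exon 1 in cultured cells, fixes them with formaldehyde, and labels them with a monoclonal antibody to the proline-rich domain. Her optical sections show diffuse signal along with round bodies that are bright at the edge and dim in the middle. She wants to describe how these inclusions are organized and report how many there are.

**1. Co-staining for a second epitope matters most here. How should she set it up?**

She first looks up exactly where her clone binds. Antibodies to the mixed segment between the proline repeats, or to the C-terminus, tend to show rims and diffuse protein. Those to the pure repeats can show interiors, but stain diffuse protein poorly and miss some inclusions. Those to the hydrophobic face of the N-terminal helix stain inclusions weakly.

She then pairs a rim-labeling antibody with a proline-repeat antibody raised in a different species, alongside untransfected controls. She omits retrieval because it may change the differences under test. She should try several clones, since performance can vary with glutamine length and sample type, and one failure settles little.

**2. How should she analyze the images, and why not simply call the core impenetrable?**

A dark center shows only that one clone gave no signal there. She should plot both intensities along a line through each center and classify every inclusion found in either channel as ringed, filled or unlabeled for each antibody.

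When one antibody fills the other's ring, general exclusion is unlikely, and she reports differing epitope availability between rim and interior. When all give rings, she cannot distinguish poor penetration, masking and epitope loss. A fluorescent tag could confirm protein inside, but not antibody entry. With just one antibody, she can report only that its epitope was detected at the rim, noting the dependence on clone.

**3. What can she say about numbers and brightness?**

She should count from both channels, because one clone can undercount by an unknown margin. Strong proline-repeat staining proves neither more protein nor a particular fold, since closely spaced epitopes probably engage both antibody arms. These tendencies rest on limited, mostly qualitative imaging, so she must check them in her own cells. Their molecular cause and bearing on toxicity are unknown.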